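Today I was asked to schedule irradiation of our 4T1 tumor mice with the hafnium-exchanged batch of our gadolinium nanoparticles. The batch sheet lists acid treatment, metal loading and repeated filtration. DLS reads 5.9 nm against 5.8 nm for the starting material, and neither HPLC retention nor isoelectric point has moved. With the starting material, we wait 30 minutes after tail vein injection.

Nothing on that sheet tells me how long this batch circulates. So close to the renal cutoff, an extra 1–2 nm could delay clearance by hours yet escape DLS. I will size both materials by Taylor dispersion.

Size is only a suspected cause of such delays, so I also need fresh kinetics for both at treatment dose. I will measure blood, tumor and adjacent tissue metals at 0.5, 1, 4 and 24 hours and 7 days, in at least three mice each. The beam goes on once blood and adjacent tissue have cleared and tumor remains loaded.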